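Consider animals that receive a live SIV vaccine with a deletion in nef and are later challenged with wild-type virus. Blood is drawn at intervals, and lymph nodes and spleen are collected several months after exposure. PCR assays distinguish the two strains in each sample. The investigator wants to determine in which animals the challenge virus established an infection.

Three histories are possible. Challenge virus may spread openly, infect and then be contained, or never infect. PCR detects genomes present in the sample when it is taken, so the last two histories can look identical.

Separating them requires a record that both lasts and belongs only to the challenge strain. Shared proteins cannot identify the strain, but the deleted portion of Nef can, provided the vaccine has not repaired it. Cells making that protein may leave stainable antigen and prime T cells whose memory survives longer still.

Two tests follow. Stain spleen for wild-type Nef, and, whatever the result, stimulate mesenteric node cells with peptides confined to the missing portion. Use 15-mers overlapping by 11 at 5 µg/ml for about 14 hours, with costimulation and a secretion inhibitor, then stain for T cell markers and cytokines. Net response equals stimulated percentage minus medium-only percentage. Begin with a 0.01% cutoff, raising it if events are few or vaccinated, unchallenged controls exceed it.

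The three histories thus yield three reporting categories: overt superinfection, reproducible traces alone, and no evidence of infection. Because validation is sparse, traces make infection only probable, and their absence cannot prove sterilising immunity.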